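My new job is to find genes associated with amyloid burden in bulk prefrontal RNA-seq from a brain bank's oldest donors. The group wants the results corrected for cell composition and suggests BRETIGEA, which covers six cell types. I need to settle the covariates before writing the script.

I'll start with five. In cortex this old, the oligodendrocyte progenitor markers correlate at only about 0.1, while other sets reach 0.4–0.8, so that score would offer false comfort. I can't claim that dropping it is proven to improve the gene list.

What would change my mind? Its top 100 markers would need a median pairwise correlation around 0.4, far above expression-matched random genes. Its estimates would also need to match the others' stability over 100 random draws of 25 markers from each top 250. Short of that, I'm leaving progenitors out.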